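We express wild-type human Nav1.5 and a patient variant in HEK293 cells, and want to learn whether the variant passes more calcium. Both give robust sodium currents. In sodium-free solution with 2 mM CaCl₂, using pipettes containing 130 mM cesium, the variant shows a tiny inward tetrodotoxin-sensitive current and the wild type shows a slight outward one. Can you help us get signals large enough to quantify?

Most people would first boost expression, but extra channels would amplify two opposing currents together. Cesium moves outward through Nav1.5 while calcium moves inward, and tetrodotoxin removes both. Your difference traces report the balance. The variant might therefore pass more calcium or merely less cesium, and the wild type may have calcium entry that you cannot see.

The decisive change is to replace pipette cesium with N-methyl-D-glucamine (NMDG), which does not permeate the normal channel. Potassium does permeate, so it is no substitute.

1. Combine 150 mM NMDG, 5 mM EGTA and 4 mM Mg-ATP for the pipette. Reaching pH 7.3 takes almost one HCl per NMDG. Use Tris base if you overshoot, and check that no ingredient brings in sodium, potassium or cesium.
2. Make the external solution from 150 mM NMDG, 10 mM HEPES, 10 mM glucose, 2 mM CaCl₂ and 1 mM MgCl₂, with HCl to pH 7.4. Measure both osmolalities and leave the internal slightly lower.
3. After dialysis, clamp at −100 mV and deliver pulses from −90 to −25 mV, spaced 5 mV apart.
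4. Repeat with 10 µM tetrodotoxin or more, and calculate (control − drug)/capacitance at each voltage.
5. View cells singly. Remaining outward current or a negative reversal points to incomplete exchange or drift.
6. Test that holding at −50 mV abolishes the signal, whereas 100 µM Ni²⁺ and 1 µM verapamil spare it.
7. Compare full curves obtained with identical solutions. Assess functional expression separately, since a larger density could just reflect more channels.

Masking is plausible in Nav1.5 cell lines, but this remedy rests on sparse evidence from mouse myocytes. Test it by alternating cesium and NMDG pipettes within one transfection and seeing whether the wild-type current turns inward.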